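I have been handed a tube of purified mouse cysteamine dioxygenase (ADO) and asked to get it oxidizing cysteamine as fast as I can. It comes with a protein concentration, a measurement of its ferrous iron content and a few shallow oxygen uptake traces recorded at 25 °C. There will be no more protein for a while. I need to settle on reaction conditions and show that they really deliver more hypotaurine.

Most people would start with plain HEPES and salt, but that would cost me much of the available activity. Concentrated glycerol activates this enzyme despite the viscosity, apparently by helping cysteamine bind the ferrous iron through both thiolate and amine. At 55%, I can expect roughly sevenfold faster turnover well below KM, and two- to threefold at saturation. A few percent would do little.

First, for each 1 mL, I will combine 688 µL of 80% glycerol by volume, 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl and water, leaving room for enzyme and substrate. Any glycerol in the enzyme stock counts toward the total.

Next I will mix thoroughly, equilibrate with air at 25 °C and keep aerating gently, since oxygen transfer will be slower. Sucrose, PEG-200, BSA, taurine and glyceraldehyde inhibit, so they stay out. Any reductant or chelator needs testing first.

Then I will add enzyme and start with fresh cysteamine. I can plan with v = kcat[E][S]/(KM + [S]), counting only ferrous enzyme. Well below KM, which is a few millimolar, the half-life is 0.693/((kcat/KM)[E]). With 1 µM enzyme, that means a little over 20 minutes instead of about two and a half hours.

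The evidence is thin, so I will compare initial rates in 0, 40 and 55% glycerol at my working substrate concentration, each with an enzyme-free control, and keep the best. I have no basis for predicting what happens above 55%.

Finally, I will measure hypotaurine, because oxygen can be consumed without making product. Glycerol changes ionization, so mass spectrometry samples need dilution and standards at each glycerol level. From then on, I will match glycerol in all kinetics or spectra that I compare.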